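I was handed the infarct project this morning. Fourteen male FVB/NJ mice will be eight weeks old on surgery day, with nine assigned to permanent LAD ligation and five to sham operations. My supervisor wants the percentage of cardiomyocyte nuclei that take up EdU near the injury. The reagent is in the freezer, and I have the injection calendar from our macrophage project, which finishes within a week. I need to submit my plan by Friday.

Reusing that calendar would be easy, but it follows the inflammation. Cardiomyocytes in these mice make the most DNA around days 12–15, and EdU is available only briefly after each injection. In week one I would get perhaps a tenth of the peak, or less, and might wrongly report that nothing happens.

So I will book 200 µg intraperitoneally on days 12, 13, 14 and 15, with harvest on day 17. Starting at the suture, I will take five sections separated by 500 µm.

Next I need to know whose nucleus I am looking at. Our actinin antibody stains cytoplasm, so a labeled fibroblast pressed against a myocyte could fool me. I will order the Tnnt2 intronic RNAscope probe, with 20 pairs if possible, and develop EdU after hybridization.

My score will be double-positive nuclei divided by all probe-positive nuclei, times 100, with one value per zone per mouse. I must not skip the survivors inside the infarct, since they should reach about 2%, while the border manages only about 0.5%.

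Those low rates mean long microscope sessions. With relative error at 1/√k, I need k = 25 positives for 20%, which means around 5,500 border nuclei or 1,300 infarct nuclei. My infarct sample size is still nine.

I expect next to no labeled myocytes in shams or remote muscle, and interstitial labeling will tell me the injections worked. If that is all I see, I will doubt my window first, since these dates have little evidence behind them. I would then stagger four-day windows over three weeks, leaving dose and time to harvest unchanged. The same pilot would come first for a different strain, sex, age, injury or treatment.

Someone will ask whether the cells divide, and EdU cannot tell me. I will co-stain for phospho-histone H3 and accept only condensed chromosomes as mitosis, expecting few if any.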